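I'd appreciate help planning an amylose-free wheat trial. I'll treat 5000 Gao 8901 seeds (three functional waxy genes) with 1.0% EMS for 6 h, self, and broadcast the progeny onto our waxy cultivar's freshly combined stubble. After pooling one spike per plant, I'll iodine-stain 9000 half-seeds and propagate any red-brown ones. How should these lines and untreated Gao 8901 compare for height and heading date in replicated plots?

Let's follow a seed into that field. It lands among grain that the combine has just dropped from the waxy cultivar, and both germinate with the same rains. Roughly, a 1% loss from a 6 t/ha crop leaves 150 seeds per square metre, comparable to a sowing rate. Even if few survive, broadcasting leaves us no rows by which to recognise volunteers. Their spikes enter our pool, and their selfed grain stains red-brown.

Now we follow a treated Gao 8901 seed. Its descendants keep making amylose unless Wx-A1, Wx-B1 and Wx-D1 are all disabled, since one working gene still gives dark staining. Allowing roughly one knockout per few hundred to a thousand lines for each gene, triple hits occur at around one in ten million or less, before we even require homozygosity. Our 5000 seeds should yield none, whereas just 1% volunteers would supply about 90 of the 9000 half-seeds.

So the red-brown lines will almost certainly be the resident waxy cultivar. Their height and heading date should match that cultivar, differing from untreated Gao 8901 however the two varieties normally differ, and telling us nothing about EMS or amylose loss. We can confirm this by fingerprinting them against both varieties. For waxy Gao 8901, we should sow in rows on ground free of wheat volunteers, find single-gene nulls by sequencing or waxy-protein gels, and intercross them, or backcross in the cultivar's null alleles with markers.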